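Dear student,

What does a repeatable answer prove? The neural network layer that best matches a brain region's responses to sound can be the same across groups of listeners, yet change with the scoring method. One method reweights the network's features and the other doesn't.

Likewise, repeated simulations of one protein may consistently favour one force field, the set of rules for atomic forces. Yet variation between proteins can exceed that advantage, and no rerun samples it. In both cases, the repeats leave an influential choice untouched.

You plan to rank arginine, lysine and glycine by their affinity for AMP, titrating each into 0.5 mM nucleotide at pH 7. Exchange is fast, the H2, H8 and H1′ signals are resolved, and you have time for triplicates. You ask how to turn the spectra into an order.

Your triplicates correspond to the listeners and reruns, and the proton you follow to the scoring method or protein. H8 might reproducibly favour arginine while H2 favours lysine. Unlike the scoring methods, protons disagree for reasons that remain unknown, although extreme Kd values often come from small or nearly straight curves.

So begin with a separate fit for each proton. If only those poor curves stray, fit one shared Kd per amino acid and show the per-proton spread. If large, saturating shifts conflict, give each its own apparent Kd. Rerank without each proton in turn, and identify any whose removal changes the order. Pooling is unvalidated for these pairs, so confirm with a second technique any ranking that your thesis depends on.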